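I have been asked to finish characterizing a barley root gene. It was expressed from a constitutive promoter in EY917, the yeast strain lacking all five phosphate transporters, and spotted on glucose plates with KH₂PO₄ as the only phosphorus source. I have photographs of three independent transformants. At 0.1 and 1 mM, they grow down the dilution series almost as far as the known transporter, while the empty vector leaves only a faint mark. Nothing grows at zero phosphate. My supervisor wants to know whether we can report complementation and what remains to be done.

The candidate already grows well with inorganic phosphate (Pi) as its only phosphorus source, on plates where the empty vector fails. That is the strongest result this plate assay can give.

I would have hesitated over blank spots. A weak transporter may be unable to cover the cell's whole phosphorus demand, so a negative calls for matched plates with 1 mM glycerol-3-phosphate to support basal growth. This construct evidently covers the demand. Supplemented plates would not change my answer, and I will read the existing ones as they stand.

My remaining work is routine.

1. I will check the records to see that the cells were washed, starved of phosphorus for four hours, matched at an OD₆₀₀ of 0.5 and spotted as 5 µL drops of tenfold dilutions.
2. I will score each transformant against the empty vector on its own plate, using 0.1 and 1 mM because the controls separate there. The blank zero plate belongs in the figure, since it shows that growth depends on added Pi.
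3. I will follow at least three biological replicates in liquid glucose medium with 1 mM Pi for about 28 hours, alongside the empty vector, the known transporter and the wild type.
4. I will harvest the growing cultures at an OD₆₀₀ of 1, wash and dry the cells, and measure total phosphorus per dry mass. The empty vector may never reach that density here. If so, I will say that I lack a matched negative for this measurement.
5. I will arrange a radiolabeled Pi uptake assay against the empty vector if we want to claim transport directly or give kinetics, because growth and phosphorus content are indirect.

I can tell my supervisor today that the gene complements the yeast mutant. Whether it takes up phosphate in barley roots needs evidence from the plant.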